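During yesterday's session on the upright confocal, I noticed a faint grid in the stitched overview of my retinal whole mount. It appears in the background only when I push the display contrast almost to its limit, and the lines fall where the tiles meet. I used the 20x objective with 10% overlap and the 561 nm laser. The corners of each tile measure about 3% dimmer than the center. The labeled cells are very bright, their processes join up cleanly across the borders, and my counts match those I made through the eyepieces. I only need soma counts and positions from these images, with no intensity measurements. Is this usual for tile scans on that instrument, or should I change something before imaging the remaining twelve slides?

That's normal for tile scans, and I wouldn't change anything. Almost every confocal collects a little less light at the edges of the field, and stitching repeats that falloff as a grid. A 3% drop in the corners is very small. Your processes join cleanly and your counts match the eyepieces, so the stitching is sound and you aren't losing cells.

Image the remaining twelve slides with the same settings and 10% overlap. Count on the stitched image so that somata in the overlaps are scored only once, and keep the raw tiles with their stage coordinates. If the grid ever shows in a figure, you can apply shading correction afterward, for example with BaSiC in Fiji, but your counts and positions don't need it.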